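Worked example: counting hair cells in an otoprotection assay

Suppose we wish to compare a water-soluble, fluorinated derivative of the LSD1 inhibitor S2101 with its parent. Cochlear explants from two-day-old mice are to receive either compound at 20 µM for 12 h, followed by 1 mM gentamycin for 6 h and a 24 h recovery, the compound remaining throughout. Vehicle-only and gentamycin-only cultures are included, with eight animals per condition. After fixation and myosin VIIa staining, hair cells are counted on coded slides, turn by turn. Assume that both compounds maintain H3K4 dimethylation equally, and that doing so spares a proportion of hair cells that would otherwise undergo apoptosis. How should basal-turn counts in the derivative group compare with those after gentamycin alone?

I start with what gentamycin does alone. Basal hair cells in a neonatal explant take up aminoglycosides readily and are the most vulnerable, so 1 mM for six hours, with a day for death to follow, should cause substantial loss there. That leaves room to see protection. Could the damage be too severe for any rescue? It would have to kill almost entirely by routes that the compound cannot influence, whereas I am given that maintaining H3K4 dimethylation spares some cells from apoptosis.

I also wonder whether twelve hours of pretreatment could disable the mechanotransduction channels through which gentamycin enters. Some cationic compounds do block them, but the block would need to be substantial at 20 µM against a fiftyfold excess of gentamycin, and nothing here points to that. Even if it occurred, it would raise the counts further, so it would affect my explanation of the protection without reversing its direction. A labelled gentamycin uptake assay would matter only if I wanted to establish the mechanism independently.

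I therefore expect the derivative group to have more myosin VIIa-positive hair cells in the basal turn than the gentamycin-only group. Because only a proportion are spared, counts should remain below those of vehicle-only cultures, and they should be similar to those with S2101 itself. Better water solubility gives no reason to expect extra protection when both compounds maintain the methylation mark equally.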